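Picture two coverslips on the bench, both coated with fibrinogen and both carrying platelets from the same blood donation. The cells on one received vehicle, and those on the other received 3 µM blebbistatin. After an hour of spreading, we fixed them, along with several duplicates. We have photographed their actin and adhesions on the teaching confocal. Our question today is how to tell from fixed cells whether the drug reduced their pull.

Most of you would compare shapes. But apparently a little myosin is enough to assemble a convincing cytoskeleton. Force roughly halves around 1 µM, whereas circularity and alignment hold until well above 10 µM. Even adhesion length scarcely moves at our dose. So ask how tightly these structures are packed, which takes super-resolution.

Use STED to draw a profile across an actin bundle. Subtract background, integrate the phalloidin signal and divide by the width at half maximum. That ratio should fall. Segment myosin IIA clusters at a fixed threshold, and their median intensity should fall too.

Then take a duplicate coverslip and map vinculin by STORM. Group the localisations within adhesions using DBSCAN, trying a 17 nm radius and 15 points first. Measure each cluster's area, and divide its localisations by that area. Expect the clusters to grow larger and sparser.

Stain and image both conditions alike, repeat across donors and compare within each donor. The evidence here is still narrow and packing is a proxy, so run a pilot and check force using microposts.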